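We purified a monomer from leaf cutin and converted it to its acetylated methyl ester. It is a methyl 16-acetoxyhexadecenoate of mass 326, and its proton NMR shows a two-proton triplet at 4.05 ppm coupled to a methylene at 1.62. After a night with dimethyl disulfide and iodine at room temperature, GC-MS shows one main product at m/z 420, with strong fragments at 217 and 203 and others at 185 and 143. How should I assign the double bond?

You can read this as an ordinary bis(methylthio) adduct. An acetoxy group causes trouble when it sits on the carbon directly beside the double bond. In that case, acetate is mostly replaced by a methylthio group, giving two isomeric unsaturated thioethers 12 mass units below the starting ester. Your acetoxy-bearing carbon is attached to a saturated methylene, as the NMR coupling shows, so it is not allylic. The gain of 94 agrees with simple addition.

Assign the cleavage between the two sulfur-bearing carbons as usual. First confirm that the fragments add up to the molecular mass, which 217 and 203 do. Next, identify each end by its neutral loss. The 217 ion loses methanol to give 185, so it holds the methyl ester. The 203 ion loses acetic acid to give 143, so it holds the acetate.

For a double bond starting at carbon n, the ester fragment has mass 14n + 91, which makes n equal to 9. Report methyl 16-acetoxy-9-hexadecenoate. You need no further derivatives to establish that position.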